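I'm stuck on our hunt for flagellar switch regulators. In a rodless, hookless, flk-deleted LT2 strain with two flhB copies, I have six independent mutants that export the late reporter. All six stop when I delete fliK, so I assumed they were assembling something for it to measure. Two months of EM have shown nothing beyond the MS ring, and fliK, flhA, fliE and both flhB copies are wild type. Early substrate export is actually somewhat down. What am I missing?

You may be missing that needing FliK doesn't mean there is anything to measure. FliK triggers the switch by contacting FlhB, and without a hook it normally passes through too quickly. A partly defective export pore can let it act anyway, probably by slowing its passage, so I'd pause the EM.

1. My first suspects are the pore genes, fliQ especially, then fliP and fliR, which you haven't checked. Reduced early export fits, and your second flhB copy would have masked the common recessive flhB mutants and exposed this rarer class.
2. Changes in fliF, fliH, fliI, fliJ or fliO could similarly alter gate behaviour or export rate.
3. A regulatory mutation could raise FliK or reporter levels enough to reveal background switching. Blots of cell lysates will show this.

Sequence all six genomes and the parent, or first test P22 linkage to a marker beside fliPQR. Rebuild the hits in the clean parent, with and without fliK, and assay a native late substrate with a lysis control. Restoring flk should also block late export in a pore mutant.

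Also complement your fliK deletion. It sits just upstream of fliLMNOPQR, so transducing it in could have replaced a linked suppressor with the donor's wild-type allele, faking FliK dependence in all six. If plasmid fliK fails to restore export, check that the suppressor is still there.

If one recessive allele keeps recurring, supply that wild-type gene too and reselect. Discard new isolates that still export without fliP, as these are often secY (prl) mutants sending the reporter through Sec.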